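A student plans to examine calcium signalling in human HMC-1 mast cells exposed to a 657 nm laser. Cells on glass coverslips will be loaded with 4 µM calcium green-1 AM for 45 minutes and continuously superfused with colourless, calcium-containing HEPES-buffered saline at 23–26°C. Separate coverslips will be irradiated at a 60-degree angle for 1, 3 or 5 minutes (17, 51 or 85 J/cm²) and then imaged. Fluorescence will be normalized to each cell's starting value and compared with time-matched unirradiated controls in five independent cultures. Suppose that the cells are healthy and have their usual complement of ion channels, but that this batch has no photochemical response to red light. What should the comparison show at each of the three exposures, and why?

The obvious expectation is that irradiated cells will look like their controls. Light must be absorbed to have an effect, and without a photochemical response there is no signal to open calcium channels or release calcium from stores.

Heat could undo that expectation, because it needs no photochemistry and these cells retain their temperature-sensitive channels. The doses correspond to about 0.28 W/cm², which sounds substantial. What matters, however, is how much is absorbed. Water absorbs only roughly 0.3–0.4% of 657 nm light per centimetre. Even the full 85 J/cm² therefore deposits about 0.3 J per millilitre, enough to warm it by roughly 0.07°C if no heat escaped. The saline is colourless, the glass is transparent, and a single layer of unpigmented cells absorbs very little. Continuous superfusion also carries heat away, and the oblique angle does not change the order of magnitude.

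That warming is far smaller than the 23–26°C range of the bath itself. Even warmth-sensitive channels such as TRPV4 would need a change on the scale of degrees to respond appreciably, while TRPV1 and TRPV2 require above roughly 43°C and 50°C. Calcium green-1 absorbs near 506 nm, so the red laser should neither bleach it nor heat the cells through it. Any drift from dye leakage or imaging will be shared by the time-matched controls.

The obvious expectation therefore holds. After 1, 3 and 5 minutes of irradiation, normalized fluorescence should remain near 1, apart from shared drift, and match the controls within the variation among the five cultures. There should be no calcium rise attributable to the laser and no trend from 17 to 51 to 85 J/cm².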